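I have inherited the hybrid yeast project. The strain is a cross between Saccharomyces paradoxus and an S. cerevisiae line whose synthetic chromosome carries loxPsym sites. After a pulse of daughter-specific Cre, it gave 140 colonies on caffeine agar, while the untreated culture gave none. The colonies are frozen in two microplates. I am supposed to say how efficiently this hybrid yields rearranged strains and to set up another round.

My first impulse is to write down 140, but what did the control test? It tells me that growth depended on the treatment. It cannot tell me how many unrearranged cells grew from the treated culture. Recombination kills or slows many cells, giving an advantage to mothers that never expressed Cre and to cells with mutated Cre. Why such cells would tolerate stress only after induction is unexplained.

I could be overcounting severalfold. The evidence for that is narrow and comes from haploid yeast, so I need a measurement in this hybrid. Above all, the next round must select for Cre activity alongside caffeine tolerance.

1. I will install a reporter in a background lacking functional URA3 and LEU2 from both parents. The two genes go in convergently, without start codons, between oppositely oriented wild-type loxP sites, downstream of a single promoter and start codon. Inversion changes Ura+ to Leu+, and these sites will not recombine with loxPsym.

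2. I will measure switching and viability from zero to 24 hours, including an uninduced sample, and choose a time that leaves plenty of living, switched cells.

3. I will plate without leucine at the lowest caffeine concentration that prevents parental colonies, expecting few survivors.

4. I will genotype random isolates, since a flipped reporter proves only that Cre acted. Primers must flank loxPsym sites to catch inversions. I will also sequence some PCR-negative isolates and inspect split reads and coverage. With p as the PCR-positive fraction and q as the rearranged fraction of sequenced negatives, my estimate is p + (1 − p)q, reported with counts and uncertainty.

5. I will test causation separately. Backcrossing and following PCR tags will be difficult because these hybrids give few viable spores. I will therefore rely on junctions shared by independent isolates, recreate them in the parent, and check nearby expression.

Step 4 can begin on the frozen plates today, with its own separate estimate. Until then, their label will read “candidates.”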